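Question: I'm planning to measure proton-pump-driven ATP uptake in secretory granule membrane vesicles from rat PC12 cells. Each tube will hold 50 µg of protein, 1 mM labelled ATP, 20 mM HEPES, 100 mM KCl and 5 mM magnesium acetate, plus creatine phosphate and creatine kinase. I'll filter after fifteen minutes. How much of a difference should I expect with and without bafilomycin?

Best answer: Your salt is a hundred times as concentrated as your substrate, and you never vary it. An ingredient that abundant needs only a feeble interaction to change what you measure. People imaging neurons meet this in low-chloride gluconate saline, where recycled vesicles stop acidifying early, probably because trapped buffer soaks up a limited supply of protons. With less buffer, they finish.

In your tubes I'd suspect the chloride. Bovine chromaffin vesicles given 1 mM ATP take it up best near 5 mM chloride, and hardly at all above 50 mM. If rat vesicles behave alike, you'll see little difference, and might wrongly decide that they lack the transporter.

To find out, try 0, 2, 5, 10, 20, 50 and 100 mM chloride, making up the balance with potassium acetate and pairing each with a bafilomycin blank. Repeat whenever you change ATP, because the bovine optimum climbs with it, for reasons still unknown. A healthy membrane potential won't clear your recipe, as bovine uptake vanishes with most of that signal intact. And don't bring in sulfate, phosphate or phosphoenolpyruvate while reformulating, since all three inhibit the bovine system.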